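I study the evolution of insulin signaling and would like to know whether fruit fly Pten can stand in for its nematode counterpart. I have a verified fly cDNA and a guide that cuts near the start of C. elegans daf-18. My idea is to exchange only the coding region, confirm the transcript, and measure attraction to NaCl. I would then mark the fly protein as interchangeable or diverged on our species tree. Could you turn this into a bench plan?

Change the donor first, because a failed coding-region swap would not justify the label "diverged." Even human PTEN, which can substitute at single copy, can look null when transcribed between the promoter and 3′ UTR of daf-18. A protein shortage is suspected but has not been shown.

Borrow the entire arrangement that supports human PTEN. After the native promoter, place GFP::T2A, your fly coding sequence in frame with a stop codon, and the unc-54 3′ UTR. Downstream, put a loxP-flanked cassette with neomycin resistance and pharyngeal GFP, and do not excise it. It is unknown which features are necessary, so changing only the UTR is a gamble. Extending this from one human gene to a fly gene is also an assumption, which your controls must test.

Integrate by cutting just past the start codon, using arms of roughly 500 bp from either side of the worm reading frame. With that guide and those arms, also make a strain lacking the fly sequence as your null.

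Assay both strains beside wild type in one session. Let a 50 mM NaCl plug establish a gradient overnight, and give 100–200 adults per plate 40 minutes to choose. Count A in the salt zone and B in the control zone, and compute (A−B)/(A+B) for each replicate plate. Look for improvement over the null well beyond the scatter among plates, even if it falls short of wild type.

If you see it, put a catalytically inactive fly version into the same arrangement. Its failure to rescue would tie the effect to enzyme activity.

If you see none, overexpress the cDNA in the relevant neurons from an extrachromosomal array, whatever RT-PCR says. Success there suggests that the insertion's expression needs more work. Failure of both makes incompatibility more plausible without proving it.

Because this plan replaces the native 3′ UTR, it cannot address regulation through that region.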